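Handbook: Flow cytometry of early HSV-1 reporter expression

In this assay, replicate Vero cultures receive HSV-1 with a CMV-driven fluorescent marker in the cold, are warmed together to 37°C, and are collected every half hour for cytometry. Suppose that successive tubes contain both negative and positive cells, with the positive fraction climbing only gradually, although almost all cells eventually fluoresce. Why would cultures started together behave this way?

A gradual climb is normal. Cells cross into detectable expression over a period exceeding three hours, and considerable spread survives even when genome release at the nucleus is synchronized. The cause is unsettled: steps within the nucleus may vary, or cells with fewer genomes may brighten slowly and reach the gate late.

1. Adsorb for sixty minutes at 4°C, so that virus attaches while entry waits.
2. Use an MOI of 20 for that adsorption. The temperature benefit is established at this dose, though increasing it from 5 scarcely tightens the middle half of onsets by itself.
3. Warm rapidly to 39°C and maintain it until collection. This is the step that matters most, narrowing onset with little change in the median.
4. Collect 39°C mock cultures on the same schedule, because heat can change the cells themselves.
5. Apply one gate throughout, and interpret it as reporter detection only. Brighter cells can imitate better synchrony, so conclusions about native transcription require RNA staining in individual cells.

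Adopt these conditions whenever this assay needs a compact onset.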